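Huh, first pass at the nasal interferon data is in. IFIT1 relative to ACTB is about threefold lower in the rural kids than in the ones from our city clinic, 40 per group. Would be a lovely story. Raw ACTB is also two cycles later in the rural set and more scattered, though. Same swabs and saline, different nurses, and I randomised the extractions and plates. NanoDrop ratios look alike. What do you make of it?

I wouldn't believe it yet. Later, more scattered ACTB suggests a sample difference, most likely degradation if the rural swabs waited longer in saline. Transcripts decay at different rates, so normalising may not correct it. Different swabbing could also change cell yield and composition. Randomising extractions fixes neither, and NanoDrop ratios don't measure integrity.

Plot delta Ct against time to freezing, ACTB Ct and nurse within each group, then compare DV200 on about ten samples per site. Add two more reference genes, plus ISG15 and MX1.

The most direct test is to hold split city samples under each site's conditions. If rural handling reproduces the drop, recollect straight into RNA stabiliser with a standardised technique. If the difference survives, check for respiratory viruses, since clinic children may simply have more colds.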